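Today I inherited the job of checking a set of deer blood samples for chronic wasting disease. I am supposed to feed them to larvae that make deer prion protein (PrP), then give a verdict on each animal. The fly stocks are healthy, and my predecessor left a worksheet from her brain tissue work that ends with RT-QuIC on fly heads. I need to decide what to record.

Above all, I must track climbing as the flies age. Her endpoint suits brain, but infected blood brings earlier decline and death without detectable seeding.

I will tap down each vial, count fixed zones after a set delay, and regress (N + top − bottom)/(2N) on age, with N being all flies. If PrP flies decline significantly faster than with matched uninfected blood, and same-driver non-PrP flies do not, I have a presumptive positive, even with negative heads. Earlier deaths add support. Since this rule is unvalidated, I will confirm positives in donor material.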